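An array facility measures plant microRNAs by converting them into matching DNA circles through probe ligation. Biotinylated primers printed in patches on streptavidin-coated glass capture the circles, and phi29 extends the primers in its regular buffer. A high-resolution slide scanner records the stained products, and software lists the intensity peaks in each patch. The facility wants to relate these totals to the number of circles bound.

Suppose N captured circles each produce one strand. If a fraction p is visible, averaging m peaks each, the count is C = N × p × m. Reading C as N is justified when both factors approach one.

Regular buffer lets strands spread across this glass, which dims them (p < 1) and creates extra peaks (m > 1). Keeping each strand compact fixes both errors. Therefore, include 15% PEG 4000 during amplification, which works far better than compaction oligonucleotides and gives C ≈ N. That optimum may vary between surfaces, so compare 0, 10, 15 and 20% for count, brightness and roundness.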